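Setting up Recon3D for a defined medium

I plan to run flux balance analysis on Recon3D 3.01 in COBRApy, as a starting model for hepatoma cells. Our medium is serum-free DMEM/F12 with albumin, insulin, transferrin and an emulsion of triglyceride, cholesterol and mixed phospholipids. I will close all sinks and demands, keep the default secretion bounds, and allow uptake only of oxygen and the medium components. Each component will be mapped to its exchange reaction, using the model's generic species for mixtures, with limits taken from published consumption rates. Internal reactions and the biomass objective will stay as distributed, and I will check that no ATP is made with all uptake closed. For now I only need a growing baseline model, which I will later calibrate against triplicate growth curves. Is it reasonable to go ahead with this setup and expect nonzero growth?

Closing the sinks means that every biomass precursor has to be reachable from your medium, and a single missing one gives exactly zero growth. DMEM/F12 covers the straightforward requirements, with glucose, all the essential amino acids, phosphate, choline and inositol. Nucleotides can be made from those nutrients.

Lipids are the likeliest place for a defined medium to fail in Recon3D. Its biomass uses generic lipid species with placeholder acyl groups, and these pools are not always connected to ordinary fatty acid synthesis as you would expect. A model given only glucose and a few named fatty acids can therefore stall once the sinks are shut. Your medium, however, supplies triglyceride, cholesterol and mixed phospholipids, and you are mapping the mixtures to the generic species. That should feed those pools directly or through lipid remodelling, so I would not expect this problem in your case.

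The sizes of the uptake limits matter much less for your present question. Predicted growth rises with the supply of the limiting nutrient until another takes over, after which raising that bound does nothing. Unless a maintenance cost or another flux is forced, a small positive allowance for each required nutrient still permits some growth. Imperfect published rates should therefore give you the wrong growth rate rather than none, and your calibration is there to address that.

Leaving secretion open gives by-products a way out, which reduces the risk of blocking a pathway when the demands close. Insulin and transferrin matter to real cells, but the biomass reaction does not depend on their signalling or delivery roles. Growth driven by free energy from an internal loop is what your ATP test addresses. One detail there is that the ATP hydrolysis reaction is named DM_atp_c_, so closing demands by prefix will shut it too. Make sure it is open when you maximise it, or the test will return zero automatically.

Yes, it is reasonable to go ahead with this setup. Only the solve can confirm that every precursor is connected, but I am fairly confident you will get nonzero growth.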